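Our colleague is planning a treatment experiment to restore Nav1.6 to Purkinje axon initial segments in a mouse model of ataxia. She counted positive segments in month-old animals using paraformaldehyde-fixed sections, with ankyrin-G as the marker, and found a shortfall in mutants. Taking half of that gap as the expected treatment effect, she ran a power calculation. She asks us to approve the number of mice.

Restain untreated mutants and controls before ordering mice, using glyoxal fixation and a better, piloted Nav1.6 antibody. Paraformaldehyde or weak labelling can undercount one genotype disproportionately, so there may be no reduction to treat. Count segments within Kv1.2-positive pinceaux, verified in both groups, since dense granule layer ankyrin-G makes identification unreliable. Once controls are almost uniformly positive, recalculate power from whatever gap remains. The size of the bias is unknown, so the old counts cannot be adjusted. If the gap closes, record sodium currents to look for another endpoint.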